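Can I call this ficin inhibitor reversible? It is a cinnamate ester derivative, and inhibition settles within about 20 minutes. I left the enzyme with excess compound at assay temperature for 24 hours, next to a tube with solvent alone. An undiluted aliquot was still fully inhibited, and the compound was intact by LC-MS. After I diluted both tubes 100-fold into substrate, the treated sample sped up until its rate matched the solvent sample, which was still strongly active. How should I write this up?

Yes, report it as reversible under those conditions. Returning activity can mislead when a mild Michael acceptor is diluted soon after inhibition levels off, because permanent bonding may need hours longer. Your enzyme spent a whole day with intact inhibitor and still recovered fully against a control of the same age, so that concern does not apply. Calculate recovery in the ordinary way, dividing the final treated rate by the solvent rate. Give that value with the concentrations, dilution factor and 24-hour preincubation. You do not need a longer experiment.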